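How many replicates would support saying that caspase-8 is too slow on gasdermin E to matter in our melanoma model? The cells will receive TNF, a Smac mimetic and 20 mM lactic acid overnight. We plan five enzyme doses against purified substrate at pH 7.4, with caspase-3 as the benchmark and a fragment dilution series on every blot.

The usual objection is that blots aren't linear, but your dilution series deals with that. My concern is that every measurement shares one inherited condition, and a candidate ill suited to it loses however often you repeat the contest. Pre-incubating on ice, for instance, can make an antibody against the human protein BAK seem inactive on the mouse version, which it blocks when allowed to bind warm.

Your equivalent is neutral buffer standing in for acid-loaded cells. More replicates would make you confident in too low a rate.

Caspase-8 cleaves gasdermin E substantially better at pH 6.5, at caspase-3's own Asp270 site, and apparently bypasses caspase-3 after acidification. Support is still sparse, with no explanation. Postpone the doses and try 100 nM enzyme on 2 µM substrate at pH 7.4, 7.0 and 6.5. Measure your treated cells' cytosolic pH, then choose the replicate number from the scatter at that value.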